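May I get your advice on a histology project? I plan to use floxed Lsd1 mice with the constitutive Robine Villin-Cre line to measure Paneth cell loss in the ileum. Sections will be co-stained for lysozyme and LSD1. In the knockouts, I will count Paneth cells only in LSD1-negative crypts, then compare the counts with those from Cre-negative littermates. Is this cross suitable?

Yes, it is. This line can leave undeleted patches, which matters when judging the whole mouse, because patchy Lsd1 knockouts can look healthy while complete ones gain weight poorly. For that question, you would use a driver verified by staining and compare it with yours locally, as results differ between labs. You, however, are scoring only crypts shown to lack LSD1, and Paneth cell loss appears in those crypts despite normal neighbours. Identify the negative crypts, count their Paneth cells, and compare per-mouse averages with the littermates. Keep your cross and start sectioning.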